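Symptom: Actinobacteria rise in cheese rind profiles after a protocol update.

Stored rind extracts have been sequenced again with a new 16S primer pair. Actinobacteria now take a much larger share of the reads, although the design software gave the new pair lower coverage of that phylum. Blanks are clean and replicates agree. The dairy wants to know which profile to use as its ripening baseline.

Likely cause: Read share depends on how well a group amplifies relative to everything else present. A poorly covered phylum can be overrepresented when annealing tolerates its mismatches or its competitors fare worse. Coverage alone cannot identify the better profile.

Main check: Quantify Actinobacteria, the other major groups, and total bacteria by qPCR in the stored extracts. Verify plasmid standard curves, efficiencies, and melting curves. Express each group as a fraction of total copies, then divide its read fraction by that value for each pair. Results above one indicate excess and those below one indicate loss, provided that they exceed replicate variation.

Supporting check: Score both pairs by unweighted mismatch counts as well as weighted penalties. Simple counts may agree better with sequencing, but this is weakly established, so see which fits your rinds.

Remedy: Base the baseline on the pair that agrees better with qPCR while retaining richness at equal depth. Do not rescale reads by coverage. If an important conflict remains, run a mock community, since qPCR can also be biased.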